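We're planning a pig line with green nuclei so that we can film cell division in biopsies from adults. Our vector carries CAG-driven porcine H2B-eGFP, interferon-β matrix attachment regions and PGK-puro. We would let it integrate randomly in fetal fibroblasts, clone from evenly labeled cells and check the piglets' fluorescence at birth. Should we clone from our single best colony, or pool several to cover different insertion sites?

Pooling colonies usually guards against a bad insertion site, but here the construct itself causes disease. Well-labeled piglets can develop disabling lameness, tremor and ataxia at three to five months, possibly from excess fusion protein.

Take neither option. Knock IRES-H2B-eGFP into the 3′ untranslated region of one beta-actin (ACTB) allele, without CAG, attachment regions or PGK-puro. This gives fertile pigs without the disease through at least two years. Cultured cells are about half as bright, which suffices for filming chromosomes. Birth checks cannot exclude late illness, so raise your founders to adulthood before expanding.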